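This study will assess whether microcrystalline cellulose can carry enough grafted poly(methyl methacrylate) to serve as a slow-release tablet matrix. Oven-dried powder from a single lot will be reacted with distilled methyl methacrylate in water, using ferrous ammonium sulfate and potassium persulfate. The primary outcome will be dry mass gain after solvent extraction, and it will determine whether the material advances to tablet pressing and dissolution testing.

A low gain from powder reacted straight from the oven could be wrongly recorded as an unreactive cellulose, oxygen inhibition or scavenging by iron. Dried, mercerized citrus cellulose takes up only about 2% of its mass in methyl acrylate with this initiator, but over 80% if first stirred in water for a day. Our cellulose and monomer both differ, so we will try that treatment first and measure whether it matters here.

**Preparation.** Each weighed 0.5 g portion will be stirred slowly in 100 mL of water for 24 h at room temperature.

**Reaction.** The same suspension will be brought to 40 °C and stirred with equimolar amounts of the two salts for 10–15 min. We will start at a provisional few millimolar of each and adjust in pilot runs. Monomer will be added slowly to 0.24 mol/L, and grafting will proceed for 120 min at 55 °C, in air under a condenser. These settings are borrowed from the citrus procedure.

**Outcome.** Products will be washed with water, Soxhlet-extracted with acetone for 72 h, and dried to constant mass. Percentage gain will be calculated as 100 × (final mass − initial mass)/initial mass.

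**Handling of low gains.** Oxygen and iron will be investigated only if soaked powder grafts poorly after temperature, time, water volume and persulfate dose have been checked. For soaked citrus fiber under these conditions, nitrogen offers no benefit and halving the iron reduces grafting, which puts both changes late in our troubleshooting.

**Need for the soak.** Once soaked powder grafts well, two soaked portions will be compared with two that are thoroughly dispersed just before reaction, using identical reagents and extraction. All four gains will be reported.

**Decision.** If the pairs perform about equally, tablet batches will be made from freshly dispersed powder. If the soaked pair is clearly higher, every tablet batch will receive the full 24 h.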